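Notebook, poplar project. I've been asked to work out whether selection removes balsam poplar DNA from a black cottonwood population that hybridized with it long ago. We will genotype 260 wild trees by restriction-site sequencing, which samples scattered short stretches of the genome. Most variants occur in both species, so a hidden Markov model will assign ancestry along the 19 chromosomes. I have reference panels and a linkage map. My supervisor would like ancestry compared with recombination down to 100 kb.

Selection against balsam DNA throughout the genome should leave more of it where recombination is high. I could simply correlate the two, but my ancestry values will be a model's estimates. For Neanderthal DNA in Europeans, maps from different programs agree well above several megabases and only weakly at tens to hundreds of kilobases. Some correlate negatively with recombination at the finest scales, most likely because long tracts in low-recombination regions are easier to detect. If my poplar calls behave similarly, I could mistake software behavior for selection. I can't assume the same boundary in trees, so I need to find ours.

1. I'll compute frequencies from mean posterior probabilities and from thresholded calls. This is cheap and can reveal trouble, though it can't clear the map.
2. I'll run a second program on the same 260 trees. This matters most, because it shows which patterns depend on the program.
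3. I'll interpolate every map and the recombination rates onto one evenly spaced grid, log-transforming the rates if they vary widely.
4. I'll apply the maximal overlap Haar wavelet transform to each chromosome. It contrasts the means of adjacent blocks at every position, doubling the block width at each level, which separates fine variation from broad.
5. At each level, I'll correlate the maps' coefficients with each other and with those for recombination. I'll weight chromosomes by length and get uncertainty from 19 reruns, each omitting one.
6. If a fine-scale correlation is negative, I'll simulate hybrids without selection on our linkage map, thin them to our markers, and run both programs. A negative value in the calls but not the true ancestry demonstrates bias, and I won't read ours as selection. Otherwise selection remains a candidate.

If the maps agree at 100 kb and give the same relationship with recombination, I'll proceed, noting that programs can share a bias. If not, I'll first try reporting only the coarser scales that pass.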